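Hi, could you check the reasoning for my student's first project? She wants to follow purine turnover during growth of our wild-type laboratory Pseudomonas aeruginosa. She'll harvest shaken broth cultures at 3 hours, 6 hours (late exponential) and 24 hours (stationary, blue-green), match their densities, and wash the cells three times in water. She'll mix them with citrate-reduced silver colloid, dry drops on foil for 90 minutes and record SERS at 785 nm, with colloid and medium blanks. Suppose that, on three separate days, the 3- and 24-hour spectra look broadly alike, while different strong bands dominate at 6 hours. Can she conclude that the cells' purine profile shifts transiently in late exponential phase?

I expect washed bacteria on silver at 785 nm to show mostly purines, released as the cells starve in water. That makes her reading plausible, although it concerns released metabolites rather than the intracellular pool. But the 6-hour bands have only been described as different, so I need to ask what else could produce them.

Matched densities deal with biomass, and three separate days make a chance aggregation or drying artefact unlikely. The blanks cover citrate and broth, but nothing that the cells make themselves.

The blue-green colour tells me this strain makes pyocyanin. It absorbs broadly into the far red and gives very strong SERS at 785 nm, so a trace could swamp the purines. My first instinct is to dismiss it, because the cells are washed three times and the bluest culture resembles the youngest. Yet colour reports pigment accumulated in the broth, which washing removes. What matters is what the cells release afterwards, and live cells have a substantial part of those 90 minutes in a wet drop.

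Phenazine synthesis is switched on by quorum sensing around late exponential phase. Cells at 3 hours may not have started, those at 6 hours may be fully equipped and active, and those at 24 hours may have largely stopped. I am guessing at their output after washing, but that sequence would give exactly her pattern, reproducibly, with no change in purines. The resemblance between 3 and 24 hours therefore cannot exclude it.

The two readings predict different bands. A purine shift should redistribute the ring-breathing bands at roughly 650–740 cm⁻¹, with matching changes elsewhere, whereas pyocyanin should bring its own fingerprint, including strong features near 1350 and 1600 cm⁻¹. I would have her compare the spectra with pyocyanin and purine standards on the same colloid, then repeat the 6-hour sample with a phenazine-null mutant if the assignment remains ambiguous.

For now she cannot conclude that the purine profile shifts, because there is a serious risk that she is seeing freshly released pyocyanin masking it.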